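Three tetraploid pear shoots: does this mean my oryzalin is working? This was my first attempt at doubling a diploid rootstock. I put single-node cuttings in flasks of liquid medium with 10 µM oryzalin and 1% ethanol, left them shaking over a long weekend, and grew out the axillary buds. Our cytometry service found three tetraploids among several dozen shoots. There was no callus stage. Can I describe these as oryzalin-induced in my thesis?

For now, write that tetraploids were recovered after treatment and that the drug's contribution is unknown. Axillary buds have a reputation for stability, but days of shaking in medium with solvent can give tetraploids and mixoploids without oryzalin. The evidence is limited and may not extend to pear, yet a background of a few percent would be enough to account for your shoots. That does not show that the drug failed, either.

To find out, repeat the experiment with parallel flasks containing 1% ethanol and no oryzalin, keeping everything else the same. The essential step is to send those shoots for cytometry too. Sample one per surviving cutting and aim for 60 or more per group, because even a completely diploid set of 60 only puts the background below about 5%. Check untreated stock for existing mixoploidy, and include some higher doses.

Calculate tetraploids per starting cutting, report treated minus control with a confidence interval, and compare the counts by Fisher's exact test.

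Keep your three plants meanwhile. If they stay tetraploid, they are useful however they arose.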